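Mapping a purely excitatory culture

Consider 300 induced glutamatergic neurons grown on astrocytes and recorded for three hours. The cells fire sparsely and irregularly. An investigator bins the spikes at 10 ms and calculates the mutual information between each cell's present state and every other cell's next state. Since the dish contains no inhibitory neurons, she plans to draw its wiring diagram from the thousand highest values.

The telling detail is that these values were ranked without asking whether the target's firing rose or fell. Information measures, transfer entropy included, reward both. Even without inhibitory cells, many leading pairs can be anticorrelated, and most of those share no synapse.

For each pair, build a two-by-two table of source state against subsequent target state, with 1 denoting a spike. The correlation has the sign of n11·n00 − n10·n01. Plot information against correlation, report how many of the thousand are negative, then rerank using positive pairs alone. Where negatives are plentiful, the yield at a given precision can grow severalfold. Regressing out background, the source's mean outgoing score times the target's mean incoming score, usually helps less.

The sign is only as reliable as the lag, because a synapse delayed by two bins or more may appear negative. When spikes are precisely timed and delays differ, search lags at about 1 ms resolution before rejecting anything, and read the sign at the cross-correlogram's peak. This pairing of techniques remains unproven and should be checked on model networks with known connections.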